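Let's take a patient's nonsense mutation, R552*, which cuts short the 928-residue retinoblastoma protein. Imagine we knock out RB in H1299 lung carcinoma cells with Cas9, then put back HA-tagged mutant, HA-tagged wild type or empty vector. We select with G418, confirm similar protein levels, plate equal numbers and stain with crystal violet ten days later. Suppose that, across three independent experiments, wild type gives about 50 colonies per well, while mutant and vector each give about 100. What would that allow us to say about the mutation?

Your three groups share the knockout background, selection and plating, and wild type halves colony number, so the assay can detect RB activity in these cells. What matters is whether anything besides the truncation could make the mutant look like empty vector.

The HA tag is on both proteins, but its effect need not cancel exactly, since it could sit in a different structural setting on the shorter one. To mislead you, though, this nine-residue tag would have to abolish the activity of an otherwise functional fragment while leaving full-length RB active. That is very unlikely. Stopping at 552 removes the end of pocket domain A, all of domain B and the C-terminal region, including the main nuclear localisation signal. The protein has lost the structure it needs to restrain E2F, which readily explains the result. Similar protein levels also exclude simple underexpression, so an untagged construct isn't needed for this conclusion.

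The other difference is between your construct and the patient's allele. A cDNA generally escapes the nonsense-mediated decay that this premature stop would probably trigger in the native transcript, so you may be supplying much more fragment than the patient's cells make. That only strengthens the interpretation, because the fragment fails even when it is present at wild-type levels.

You can conclude that R552* is a loss-of-function mutation for colony suppression in H1299 cells, behaving like empty vector under conditions where wild type reduces colonies by about half. This supports its pathogenicity. The mutant's twofold excess over wild type reflects lost suppression and gives no evidence of a gained growth-promoting activity. The experiment does not address every RB function, or dominant-negative effects, which would require wild-type RB in the same cells.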